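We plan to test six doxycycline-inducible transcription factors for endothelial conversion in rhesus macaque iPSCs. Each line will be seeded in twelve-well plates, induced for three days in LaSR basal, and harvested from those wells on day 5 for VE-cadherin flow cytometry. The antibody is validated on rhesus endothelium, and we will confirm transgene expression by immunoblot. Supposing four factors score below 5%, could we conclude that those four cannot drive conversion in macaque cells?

Best answer: The usual worry with monkey cells is antibody cross-reactivity, but your validation covers that.

I would be more concerned that every candidate gets just one set of culture conditions. Identical treatment looks fair, yet a score reflects both the candidate and its surroundings. When candidates have different requirements, a capable one in the wrong setting looks just like an inactive one.

Your setting is LaSR basal with no passage, and in human pluripotent cells that combination can hide good factors. SOX17 can give under 5% VE-cadherin-positive cells there, but over 40% after sparse replating. ETV2 can go from roughly 30% conversion to over 90% simply by being induced in plain DMEM/F12. The reasons are unknown, and the replating evidence is mainly from one line, so for macaque this is only a suspicion. Still, you could be discarding your best factor, and could claim only that those four scored poorly under that protocol.

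To say more, induce each factor in LaSR basal, mTeSR and plain DMEM/F12, keeping the maintenance medium and any added growth factors constant. In each medium, leave some wells alone and dissociate others with Accutase on day 2. Borrow the human settings to start: about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. Include uninduced controls, and score VE-cadherin, CD34 and CD31 separately. Set a well-expressed factor aside only if it stays low across media, with and without replating, and at other densities and induction lengths.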